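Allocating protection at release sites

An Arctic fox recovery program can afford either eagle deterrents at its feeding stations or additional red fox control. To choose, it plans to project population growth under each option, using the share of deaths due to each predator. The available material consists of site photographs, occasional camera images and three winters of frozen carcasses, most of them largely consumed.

The projection depends on how the deaths are classified. Eagles and corvids can remove the wounded tissue within hours, so counting only carcasses with hemorrhagic wounds tends to understate the benefit of deterrents. The most useful additional evidence lies in the mouth, where a fox that fought back may retain its attacker's feathers. Each thawed carcass should be examined in the following order.

1. Before manipulating the head, record whether the jaws are closed, which makes later entry of material less likely. Search the teeth, cheeks, tongue and throat. Photograph feathers in place, extract them with clean forceps and store them dry, separately from site feathers. Retain foreign hair, although its usefulness is unproven.
2. Take DNA samples from wound margins, then skin the head, neck and forequarters. Examine the dorsal neck and shoulders closely, including the inner face of loose skin. Distinguish talon punctures from paired, crushing canine marks, and note any hemorrhage.
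3. Examine the skull. An undamaged one is compatible with an eagle kill.
4. Check severed ribs for tooth marks. Eagles also cut ribs, and such damage reflects feeding only.
5. Obtain specialist or DNA identification of feathers, since prey birds and corvids are alternative sources.

Classify hemorrhagic talon wounds as eagle predation (E). Classify eagle feathers within the mouth, absent evidence of another killer, as probable eagle predation (P). Leave carcasses showing only feeding as undetermined. A featherless mouth excludes nothing, and good fat stores do not establish predation.

For N deaths, run the projection with an eagle share of E/N and again with (E + P)/N. The second figure is not an upper limit, because undetermined cases may include further eagle kills. If the preferred option changes, report that the choice hinges on the probable cases.

The evidence behind these criteria is too sparse to supply error rates or a correction factor. Assignments should therefore be checked against images, tracks and traces of a struggle.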